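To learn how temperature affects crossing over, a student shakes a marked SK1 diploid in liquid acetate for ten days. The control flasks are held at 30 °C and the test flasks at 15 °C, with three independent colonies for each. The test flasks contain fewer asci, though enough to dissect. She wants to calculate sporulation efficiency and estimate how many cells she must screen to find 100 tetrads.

Each cell either becomes an ascus or remains unsporulated, so efficiency is A/(A + U), where A and U count those outcomes. Near a strain's upper temperature limit, liquid culture can sharply depress A, and plates should be tried. Her test temperature is 15 °C, far below that limit, where the methods perform similarly. She should keep her flasks and count at least 200 cells twice. If T of the asci have four spores, each cell screened yields T/(A + U) tetrads on average. Finding 100 therefore takes about 100(A + U)/T cells.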